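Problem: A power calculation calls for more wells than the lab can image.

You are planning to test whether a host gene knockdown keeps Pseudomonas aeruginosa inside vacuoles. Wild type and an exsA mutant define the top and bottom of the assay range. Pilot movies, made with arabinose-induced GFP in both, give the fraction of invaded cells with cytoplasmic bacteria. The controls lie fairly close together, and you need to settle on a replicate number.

Likely cause: Inducing the GFP plasmid can suppress type III secretion and pull wild-type spread toward the vacuolar control. That narrowed range inflates the required sample size.

Remedy: Repeat the pilot with wild type carrying a type III secretion promoter GFP reporter instead. Keep arabinose induction for the exsA mutant, where that reporter stays silent. Recalculate from the new range and variance, defining the wild-type endpoint as spread among reporter-positive bacteria, because nonexpressing vacuolar ones are missed. Do not rescale the old values, as no correction factor is established.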